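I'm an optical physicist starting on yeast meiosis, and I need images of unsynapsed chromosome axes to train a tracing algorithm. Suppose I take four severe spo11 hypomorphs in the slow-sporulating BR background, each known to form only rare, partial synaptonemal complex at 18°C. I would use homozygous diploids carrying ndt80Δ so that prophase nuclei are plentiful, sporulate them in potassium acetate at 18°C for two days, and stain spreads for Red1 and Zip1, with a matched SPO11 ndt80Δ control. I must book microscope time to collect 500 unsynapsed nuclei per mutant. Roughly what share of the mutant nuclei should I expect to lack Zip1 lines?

The known phenotype suggests that most mutant nuclei should lack Zip1 lines, but that estimate transfers only if the arrest leaves synapsis unchanged. Rare synaptonemal complex could mean that these mutants cannot build it, or that they normally leave prophase before building much.

Spo11 makes the DNA breaks that initiate recombination and promote synapsis, and a hypomorph still makes some. Ndt80 drives exit from prophase, which ends break formation and dismantles the complex. Deleting it keeps cells competent to make breaks, especially on chromosomes that have not yet engaged their homologs. A weak enzyme can therefore accumulate breaks over time, while any complex that forms persists. The deletion intended to enrich prophase nuclei may thus substantially restore synapsis.

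Slow sporulation in BR at 18°C works against this, since some cells will still be early in prophase after two days. Those nuclei may lack Zip1 lines, but many will also have poorly developed Red1 axes and be of little use for tracing. The weakest alleles might remain largely unsynapsed, although their severity without arrest does not establish that. Zip1 aggregates could be mistaken for short lines, but they generally do not follow Red1 axes. The SPO11 control will confirm that staining works without showing how much the mutants catch up.

No reliable percentage follows from the stated phenotype. The reasonable planning expectation is that nuclei with good axes and no Zip1 lines could be a minority, perhaps well under half, with large differences among alleles. The direction of this shift is fairly likely, while its size is uncertain. Before booking, score about 100 spreads per mutant under the exact two-day conditions, then divide 500 by the usable fraction. If that fraction is too low, a catalytically dead spo11-Y135F ndt80Δ strain should supply unsynapsed nuclei, because waiting cannot restore its breaks.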